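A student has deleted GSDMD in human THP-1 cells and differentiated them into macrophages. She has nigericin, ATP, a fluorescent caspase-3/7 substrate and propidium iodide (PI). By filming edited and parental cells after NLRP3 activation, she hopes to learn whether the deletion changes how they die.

A cell's outline reflects both its death program and the stimulus. Nigericin can swell GSDMD-deficient mouse macrophages despite active apoptotic caspases, probably osmotically. It follows that shape is better read after 5 mM ATP.

Substrate fluorescence arises in both pyroptosis and apoptosis, but apoptotic membranes stay sealed longer. The informative quantity is therefore lag = PI onset − substrate onset. Shrinkage and fragmentation with a positive lag beyond the parental range indicate apoptosis.

Findings differ between labs and may not extend to THP-1 cells, so first compare both triggers against caspase-3 and caspase-8 blots.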